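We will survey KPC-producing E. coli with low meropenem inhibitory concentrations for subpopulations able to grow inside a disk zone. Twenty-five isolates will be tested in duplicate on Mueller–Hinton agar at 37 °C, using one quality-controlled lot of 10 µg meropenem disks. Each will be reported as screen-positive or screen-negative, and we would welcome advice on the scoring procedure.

Reviewers commonly query variable disk potency, but your single checked lot answers that.

My concern is that you are seeking an unfamiliar response with an assay whose customary duration was set for something else. If the response unfolds more slowly, stopping on schedule makes it seem weak or absent. Horse blood illustrates this: its neutrophils reach peak oxidative activity much later than reported for several other mammals, for reasons unknown, so recordings of the usual length understate it.

The overnight reading could likewise cut off your surviving minority and produce false negatives. Among OXA-48-like producers, inner colonies can emerge between 20 and 40 hours. KPC is a different enzyme, so I only suspect the same here.

Please build in the comparison that would settle it. Take diameters and photographs at 18–20 hours, treat clear zones as undetermined, and examine the same plates at 40 hours. To guard against drug decay, give a susceptible strain and a disk of 10 µg meropenem plus 5 µg avibactam the full incubation too. If new colonies appear around meropenem while those zones stay clear, retain the later reading for every negative call.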